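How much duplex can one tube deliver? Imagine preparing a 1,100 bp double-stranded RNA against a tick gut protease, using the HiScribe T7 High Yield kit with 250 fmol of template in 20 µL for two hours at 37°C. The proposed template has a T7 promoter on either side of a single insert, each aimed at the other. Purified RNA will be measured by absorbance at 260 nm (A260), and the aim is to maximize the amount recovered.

The measured mass comes from strands that are made, pair up and survive cleanup. In this reaction, opposing promoters on one insert deliver about three to seven times less than outward-facing promoters with an insert each. Polymerase collisions might explain this, as might unbalanced or poorly paired strands.

The better template follows from three requirements.

First, the promoters must point apart, so place a leftward T7 promoter, a 225 bp spacer and a rightward T7 promoter in the middle.

Second, the transcripts must be complementary, so put one insert on each side in the same orientation. Reading one leftward and the other rightward then gives opposite strands.

Third, each transcript needs an end, so add three terminators (T7, rrnB T1, T7) beyond each insert. These leave single-stranded tails, which RNase T1 trims.

The recovered mass is then dsRNA (µg) = A260 × 46.52 × dilution factor × volume (mL).

Build this template, verify both inserts and linearize its backbone. Transcribe as planned, treat with DNase, trim, purify and confirm the length on a native gel.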